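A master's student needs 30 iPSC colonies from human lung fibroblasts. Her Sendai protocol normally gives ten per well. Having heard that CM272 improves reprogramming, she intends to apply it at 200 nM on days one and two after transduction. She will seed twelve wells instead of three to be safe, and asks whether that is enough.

Question 1: What yield must she allow for?

Answer: She could get nothing. CM272 activates interferon genes, which probably block the RNA replication Sendai needs. Twelve wells can fail as completely as three.

Question 2: What should she change?

Answer: She should omit the drug, or use it after episomal transfection, where it can roughly triple yield.

Question 3: How can she check this, given the sparse evidence?

Answer: She can monitor three treated and three vehicle wells for a week. Vector RNA falling in healthy treated cells suggests antiviral restriction.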